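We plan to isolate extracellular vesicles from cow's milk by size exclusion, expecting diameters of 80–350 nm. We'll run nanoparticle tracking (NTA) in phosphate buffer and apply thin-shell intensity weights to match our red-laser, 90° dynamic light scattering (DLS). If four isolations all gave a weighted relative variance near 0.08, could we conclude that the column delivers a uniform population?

All four results would share one mathematical treatment. A treatment that highlights the same band of sizes every time can return reproducibly small spreads from broad samples. Yours highlights vesicles around 225 nm and dims both ends of your range, so you might credit the column with the calculation's work.

With extruded phosphatidylcholine, probably through this effect, converted relative variance falls about 40% beneath the DLS polydispersity index (PDI), without reconciling the means. For milk vesicles that remains a suspicion, but it is enough to withhold your conclusion.

Recover the number-weighted distributions by iterative maximum likelihood, from a uniform start until chi-squared shifts by under 1%. Across all four isolations, compare native and converted means and relative variances with cumulant diameter and PDI. If only the converted widths fall below 0.1, drop the uniformity claim and report the native NTA values alongside DLS.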